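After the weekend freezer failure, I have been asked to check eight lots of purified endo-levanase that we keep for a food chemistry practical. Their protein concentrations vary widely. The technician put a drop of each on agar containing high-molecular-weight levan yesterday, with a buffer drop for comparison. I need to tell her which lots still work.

I won't discard a lot just because it fails to clear the agar. Partial digestion can turn levan cloudy, while concentrated enzyme can leave a clear centre edged with haze. Either change earns a follow-up. I'll melt plugs from those areas and compare them with buffer-spot and distant plugs by thin-layer chromatography. An oligosaccharide ladder confined to the enzyme spots would support surviving endo activity. That check matters because the appearances are documented for only one enzyme and levan. To learn how much activity remains, I'll measure initial reducing-sugar release.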